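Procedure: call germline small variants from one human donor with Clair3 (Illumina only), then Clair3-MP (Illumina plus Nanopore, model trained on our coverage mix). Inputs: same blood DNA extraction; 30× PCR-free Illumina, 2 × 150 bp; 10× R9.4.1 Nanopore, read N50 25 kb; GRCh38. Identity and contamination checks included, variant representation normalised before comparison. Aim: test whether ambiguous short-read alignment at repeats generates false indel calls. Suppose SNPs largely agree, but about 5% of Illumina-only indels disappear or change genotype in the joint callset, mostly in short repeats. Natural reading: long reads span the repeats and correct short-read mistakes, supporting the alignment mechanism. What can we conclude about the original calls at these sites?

For that reading to work, the differences have to be real, the joint calls have to be the right ones, and the original errors have to come from alignment. The shared extraction and identity checks deal with sample differences, and normalisation deals with the same indel being written two ways. So I'd accept that the calls really change.

But what says they change for the better? Mostly the idea that long reads are good at repeats. A 25 kb read certainly helps place a sequence in the genome, but spanning a repeat doesn't mean counting its bases correctly. R9.4.1 is particularly prone to length errors in homopolymers and short tandem repeats. Those errors are partly systematic, and 10× gives only about five reads per haplotype. Meanwhile, 150-base reads can already span many short repeats with unique sequence on both sides, and PCR-free preparation removes much of the stutter. At these sites, Illumina may well be the better witness.

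Wouldn't the model know that? Training on your coverage mix should help it discount Nanopore errors on average, but it doesn't establish who is right in this selected 5%. Noisy long reads could still push a true indel below threshold or flip its genotype. Some labs find that adding them hurts accuracy, while others don't. SNP agreement doesn't help much, since SNPs are less exposed to that weakness.

So correcting false indels and damaging true ones both predict your pattern. Even a real correction wouldn't establish misalignment, because the model changed along with the data.

You can conclude only that these calls are sensitive to the calling method. They haven't been shown to be false, so keep them as unresolved. I'd genotype a random sample of the discordant sites with an independent method accurate for repeat length, then check whether any confirmed Illumina errors actually show ambiguous read alignment before claiming that mechanism.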